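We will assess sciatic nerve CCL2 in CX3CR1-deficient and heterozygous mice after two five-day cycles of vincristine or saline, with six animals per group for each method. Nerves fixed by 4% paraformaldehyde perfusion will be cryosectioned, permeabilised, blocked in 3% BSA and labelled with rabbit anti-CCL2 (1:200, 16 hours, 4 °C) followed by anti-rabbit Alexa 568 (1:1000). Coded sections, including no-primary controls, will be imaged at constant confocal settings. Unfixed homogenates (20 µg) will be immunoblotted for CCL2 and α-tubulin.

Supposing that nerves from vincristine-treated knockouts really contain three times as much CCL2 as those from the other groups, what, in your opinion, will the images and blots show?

Antibody binding to other nerve components could be mistaken for CCL2, and no-primary sections test only autofluorescence and secondary binding. However, background shared by all groups would compress a real difference without reversing it. Background equal to the control signal would turn threefold into twofold, and it would need to be several times larger to hide the increase. Nothing described suggests that.

Both methods also work best on abundant, anchored proteins, whereas CCL2 is small, secreted and scarce. Some extracellular chemokine will be lost during processing, but paraformaldehyde retains the pool within producing cells and some bound to matrix. Homogenates avoid those washes, although 20 µg of myelin-rich nerve protein may contain, roughly, only picograms of CCL2. Blot sensitivity is therefore the tighter constraint, particularly in control lanes.

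Vincristine targets tubulin, which raises a question about the loading control. A denaturing blot measures total tubulin regardless of polymerisation, however, and only substantial axonal or tubulin loss would seriously distort the ratio. Treated heterozygotes also share the drug exposure.

The likeliest result is visibly brighter, probably patchy CCL2 labelling in vincristine-treated knockouts, with similarly weak labelling in the other three groups and little in no-primary sections. Blots should agree, showing a stronger CCL2 band relative to α-tubulin, possibly above its predicted mass because mouse CCL2 is glycosylated. The measured increase need not be exactly threefold: images will probably understate it, and control bands may be too faint for a precise ratio.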